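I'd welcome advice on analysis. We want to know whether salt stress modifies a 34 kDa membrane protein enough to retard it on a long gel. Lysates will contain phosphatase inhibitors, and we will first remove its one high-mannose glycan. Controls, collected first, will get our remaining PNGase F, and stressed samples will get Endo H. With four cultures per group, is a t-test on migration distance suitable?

Most people would ask about losing phosphates during lysis, but your inhibitors address that. My concern is that a preparation step changes along with the treatment, leaving a small chemical difference between the groups. However little it weighs, such a difference may register in a measurement that is also sensitive to shape, charge and SDS binding.

Only your stressed samples will keep a GlcNAc. Any slowing from it would point in just the direction you hope for, and the test could declare a stress response where none exists.

The Endo H product of a protein like yours can run visibly above the PNGase F product, even with a mere 0.2 kDa between them. That is probably more than a mass effect, and how widely it holds is unknown. Split one control lysate, digest fully with each enzyme, and compare thin, equally loaded bands in adjacent lanes on two gels. A recurring step would mean that your gel sees the last sugar. For the experiment itself, use one enzyme for all eight cultures and alternate control and stressed lanes. Then apply your t-test, with one value per culture.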